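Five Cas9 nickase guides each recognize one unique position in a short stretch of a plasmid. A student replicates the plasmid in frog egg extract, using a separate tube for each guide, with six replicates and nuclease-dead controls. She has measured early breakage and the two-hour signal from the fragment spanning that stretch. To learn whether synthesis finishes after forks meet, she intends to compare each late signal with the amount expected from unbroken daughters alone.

**1. When can using several nickase targets conceal repair?**

The risk arises when they are occupied together on the same molecule. Five tandem targets can give efficient fork collapse while leaving no detectable completion of synthesis. Obstruction by bound Cas9 is the likely explanation, although it is unproven.

**2. Does that concern apply to her five guides?**

It does not, because each tube receives one guide with one target. No plasmid carries a row of targeted Cas9 complexes, and a single target permits detectable repair. She can keep her substrate and her planned comparison.

**3. How should she finish the analysis?**

For each guide, she calculates the collapsed fraction as f = 2L/(L + C), using the early linear and circular monomer signals. She normalizes the late spanning fragment to a control fragment and then to the nuclease-dead reaction. Across replicates, she tests whether this value exceeds 1 − f/2, adjusted for replication efficiency. A reliable excess indicates completed repair synthesis. Single-target measurements are noisy, so she should report confidence intervals.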